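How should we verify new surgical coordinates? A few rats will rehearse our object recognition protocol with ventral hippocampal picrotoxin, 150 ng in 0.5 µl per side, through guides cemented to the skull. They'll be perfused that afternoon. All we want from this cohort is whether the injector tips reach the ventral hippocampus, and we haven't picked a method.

People often fear that injector tracks will heal beyond recognition, but same-day perfusion leaves no time for that.

What catches my eye is a drug near its convulsive threshold in a task that depends on exploration, where side effects can masquerade as forgetting. Your dose, or even 100 ng, can cause seizure-related signs in most rats and reduce sampling without added stress. Reports conflict, so check locally whenever you intend to interpret recognition scores.

To mislead you, though, those effects need a conclusion drawn from behaviour. Yours is anatomical, and a rat that shakes or ignores the objects has its track in the same place.

Use ordinary histology, with your normal welfare monitoring. Fix the brains, cut coronal sections at about 50 µm, stain with cresyl violet, and plot the deepest point of each track on a rat atlas.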